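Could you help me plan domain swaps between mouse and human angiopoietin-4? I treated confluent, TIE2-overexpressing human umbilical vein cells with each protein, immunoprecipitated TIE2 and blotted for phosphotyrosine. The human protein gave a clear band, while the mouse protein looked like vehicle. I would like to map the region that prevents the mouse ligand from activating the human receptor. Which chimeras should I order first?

Each of your bands pools receptor from the entire cell, but angiopoietins activate TIE2 in a monolayer at cell-cell junctions. A few activated puncta can disappear into that average. Mouse angiopoietin-4 can activate junctional human TIE2 despite a flat blot, so check that there is a species barrier before ordering chimeras.

Treat confluent coverslips for one hour, titrating from a few hundred ng/mL. Include vehicle, angiopoietin-1 as a positive control, and angiopoietin-2 for recruitment with little activation. Fix, stain for total TIE2, phospho-TIE2 (Tyr992) and nuclei, and image with identical, unsaturated settings.

With the phospho channel hidden, outline several hundred randomly chosen junctions per condition. Subtract background, then divide phospho-TIE2 by total TIE2 inside each outline. This ratio is the deciding measurement. Compare it with vehicle across at least three independent experiments, and verify the staining by TIE2 knockdown.

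If the ratio rises reproducibly, the mouse protein is a weak agonist, and your swaps would map differences in strength. In that case, run a nonreducing gel first, since poor oligomerization is a plausible, though unproven, explanation.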